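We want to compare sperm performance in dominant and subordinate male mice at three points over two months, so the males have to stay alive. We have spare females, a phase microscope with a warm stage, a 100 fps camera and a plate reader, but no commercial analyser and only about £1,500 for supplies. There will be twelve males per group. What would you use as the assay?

I'd mate each male to a spare female, recover the ejaculate from her uterus and measure swimming speed from video. The males stay intact, but it takes 72 females plus failed collections, so check your numbers and ethical approval.

1. Confirm rank before each round, and give every male the same sexual rest, about five to seven days.
2. Pair him with an oestrous female early in the dark phase, away from the dominant male, and check for a plug every 20 to 30 minutes.
3. Cull her at a fixed interval, say 30 minutes after finding it, and release the uterine contents into 0.5 ml of M2 at 37°C.
4. After ten minutes, dilute and film in a chamber about 100 µm deep, using 10× phase at 100 fps. Fresh ejaculated mouse sperm tend to stick to glass by their heads even with BSA, distorting speeds, so coat both surfaces. Try 0.5 to 1% agarose, dried thin and rehydrated with medium.
5. Track about 200 free-swimming sperm blind with TrackMate in Fiji, which is free. Make curvilinear velocity the primary outcome, with percentage motile and count secondary. Report each male's attached fraction.

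Analyse sample means with rank and time as fixed effects, and male and cage as random effects. Pilot on fresh ejaculates from spare males, checking that the coating cuts sticking to about 10% or less without weakening the beat. Record mating failures, since reluctant subordinates could bias the comparison.

If females are limiting, use mating for the first two points and collect cauda sperm terminally, comparing ranks within each point. I'd skip plate reader assays, because uterine cells contaminate the signal, and spend the money on chambers and medium.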